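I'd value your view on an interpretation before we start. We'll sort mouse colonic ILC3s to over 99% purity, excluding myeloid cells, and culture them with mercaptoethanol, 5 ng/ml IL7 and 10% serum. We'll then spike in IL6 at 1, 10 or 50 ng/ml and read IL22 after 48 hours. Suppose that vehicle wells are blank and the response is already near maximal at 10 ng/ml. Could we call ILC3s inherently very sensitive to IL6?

Reviewers usually suspect IL23 from stray myeloid cells, but your sort makes that unlikely. What catches my attention is that you would be inferring an inherent property from a curve measured under continuous stimulation of another receptor. One input can shift the dose response to another while producing no output itself. A blank control is therefore entirely compatible with substantial help.

For you, that help could come from IL7. It would lift the response to intermediate IL6 doses, and you would attribute to the cell type a sensitivity that partly belongs to the medium. As planned, you could claim sensitivity only in 5 ng/ml IL7.

That amount is enough to synergize with IL6 for IL22 induction in one mouse lymphoma line, though ILC3s may differ. To find out, wash thoroughly and run your whole curve twice, once with IL7 restored and once without. Keep the low doses, because the curves may meet at saturation. Subtract each curve's own zero-IL6 value, and look for a reproducibly larger response with IL7.

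ILC3s may suffer over two days of withdrawal, so add a 24-hour harvest, count viable cells in every well, and repeat the comparison per live cell. Both arms should also respond to 10 ng/ml IL23. If the deprived cells fail these checks, shorten the assay or find the least IL7 that preserves them, and state that the sensitivity was measured with that support.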